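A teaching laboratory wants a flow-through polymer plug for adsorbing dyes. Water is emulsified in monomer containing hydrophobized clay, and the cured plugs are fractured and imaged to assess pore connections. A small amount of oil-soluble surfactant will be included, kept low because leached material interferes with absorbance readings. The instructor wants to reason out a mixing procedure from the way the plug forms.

Most people would first blend clay and surfactant together, but altered clay wetting can then prevent stable droplets. That suggests adding surfactant last, but droplets already armored with clay may admit too little and become sealed voids. Both constraints point to a moment when clay is anchored and more interface is coming. Hence, shake in two thirds of the water, add surfactant diluted in monomer, and shake in the rest. A centrifugal mixer may not emulsify this blend. The reasoning is tentative and reports conflict, so compare windows after equal early, intermediate and final doses.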